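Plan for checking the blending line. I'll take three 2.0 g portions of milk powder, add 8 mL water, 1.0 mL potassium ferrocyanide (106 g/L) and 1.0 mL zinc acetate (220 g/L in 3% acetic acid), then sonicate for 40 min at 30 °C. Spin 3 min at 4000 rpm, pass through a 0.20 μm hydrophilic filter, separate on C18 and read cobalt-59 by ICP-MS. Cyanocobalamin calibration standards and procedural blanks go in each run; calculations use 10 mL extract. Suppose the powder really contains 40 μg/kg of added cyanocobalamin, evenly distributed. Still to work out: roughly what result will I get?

I'll start with the amount on the column's side of the calculation. Each 2.0 g portion holds 80 ng of added cyanocobalamin, giving 8 μg/L in a nominal 10 mL. Cobalt makes up about 4.35% of its mass, so that is roughly 0.35 μg/L of cobalt. This is low but workable by HPLC-ICP-MS, and calibrating with cyanocobalamin means I need no further mass conversion.

My first concern is whether the vitamin goes down with the protein and zinc ferrocyanide precipitate. A substantial loss would require binding, because liquid merely trapped in the pellet has the same concentration as the supernatant. Added cyanocobalamin is very water-soluble, has no net charge and holds its cobalt tightly. Processing also tends to reduce the activity of milk's specific binding proteins. I therefore expect most of it to stay dissolved and pass through the filter, which a spiked portion would confirm.

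Next I wonder about other cobalt, from the milk or the reagents. Inorganic cobalt should elute well ahead of cyanocobalamin on C18, and the blanks cover reagent contamination. Native milk B12 is mostly in other forms that separate from it. These could inflate my peak if converted to cyanocobalamin, but ferrocyanide releases very little cyanide at 30 °C in mild acid away from strong light, so I expect only a small contribution.

Finally, I add 10 mL of liquid, but dissolved lactose and salts expand that by roughly half a millilitre. Using 10 mL in the calculation would make me read about 5% low, which matters little for a blending check.

I should get close to the true 40 μg/kg, probably around 35–40 μg/kg as a rough estimate, with the three portions agreeing within analytical scatter.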